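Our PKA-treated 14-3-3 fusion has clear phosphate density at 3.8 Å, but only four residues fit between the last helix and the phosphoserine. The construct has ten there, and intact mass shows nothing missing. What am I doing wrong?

You may be looking at a different phosphoserine. If the density is continuous and holds only four residues, suspect a linker site. If it breaks, the other six are probably just disordered. Both fit your intact mass, so start with an omit map without the linker and motif, viewed both sharpened and blurred.

I would work through these possibilities in order.

1. PKA has modified a linker serine. Look for one near that fifth position, with arginines two or three residues away on either side. A serine just before the motif's arginines resembles a normal site when read backwards, and may bind in reverse with its phosphate in the usual pocket. How often this happens is uncertain, so note which end of the groove the density enters, build each candidate in both directions and refine them identically, treating each groove separately.

2. The linker is partly disordered, which is common. Measure from the conserved C-terminal tryptophan to the phosphoserine, allowing at most about 3.5 Å per residue along a route around the protein. A long distance excludes a linker site, but a short one leaves both open. If only the intended site fits, number the motif from the phosphoserine, number the helix from the core and leave a gap.

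3. The motif belongs to another chain. These fusions can donate their tails to the partner subunit or a neighbouring dimer, so display symmetry mates and repeat the measurement for every nearby C terminus. If several can reach, report the connection as ambiguous.

4. The helix end is misassigned. An extra turn takes up three or four residues and is easy to miscount at this resolution. Superpose a high-resolution 14-3-3 phosphopeptide structure and check the register against bulky side chains.

Intact mass counts phosphates without locating them, so use MS/MS or check whether an alanine mutant of the intended site still gains 80 Da. Neither shows which site is bound. The stronger test is to replace the linker serines with glycine or alanine and see whether the density changes.

Refine with reference model restraints, NCS if available and grouped B factors, and deposit the full sequence with the missing residues unmodelled. If the candidates remain indistinguishable, model only the supported backbone and phosphate, and call the assignment ambiguous. If the site matters, crystallize the unfused protein with a synthetic phosphopeptide, which often diffracts much better.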